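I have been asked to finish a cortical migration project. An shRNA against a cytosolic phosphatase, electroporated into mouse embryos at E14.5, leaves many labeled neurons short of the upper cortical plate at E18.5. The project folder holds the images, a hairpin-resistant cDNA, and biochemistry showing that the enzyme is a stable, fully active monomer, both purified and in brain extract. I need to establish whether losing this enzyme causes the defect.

I will add back the resistant cDNA by itself and compare neuron positions with both knockdown plus empty vector and a non-targeting control. Would anything else need to go in? It might if this were one subunit of an obligate complex, because added protein can outstrip its endogenous partner and fail to rescue a real phenotype. But this phosphatase is stable and active as a monomer, so there is no partner to supply. Recovery will support specificity. Failure despite suitable expression will make me suspect the hairpin.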